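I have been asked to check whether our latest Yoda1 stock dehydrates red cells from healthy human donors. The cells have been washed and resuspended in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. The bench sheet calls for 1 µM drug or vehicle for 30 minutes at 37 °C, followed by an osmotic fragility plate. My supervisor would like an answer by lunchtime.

Is half an hour enough? It would be too short in RPMI/Albumax, where this dose needs roughly 6 hours to produce measurable water loss, probably because calcium is low. My cells will be treated in saline with 2 mM calcium, however, and there the response appears within 30 minutes. I will follow the sheet as written.

I will dilute the cells into graded hypotonic saline, spin after 5 minutes and read the supernatants at 415 nm. If treated cells reach half-maximal lysis at lower tonicity than their vehicle partners, I will report dehydration.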